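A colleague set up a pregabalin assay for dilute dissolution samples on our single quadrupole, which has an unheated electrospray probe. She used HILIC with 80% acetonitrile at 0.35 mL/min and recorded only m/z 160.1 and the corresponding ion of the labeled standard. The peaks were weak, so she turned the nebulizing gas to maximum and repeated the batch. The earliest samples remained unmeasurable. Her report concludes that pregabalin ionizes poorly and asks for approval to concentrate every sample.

The conclusion is premature, because one recorded mass cannot distinguish poor ionization from ionization into another species. Under these conditions, extra nebulizing gas and fast flow can move nearly all of an amine's signal into its acetonitrile adduct, here m/z 201.2. Her adjustment may have depleted the very ion she was watching.

Before concentrating anything, she should acquire full scans through the column, recording both intensities at several gas settings and pump flows. If 201.2 still dominates with strong drying, she should quantify on it, since declustering may not restore 160.1. She should then fix the source settings and calibrate on area ratios to the labeled standard's adduct. Staying with 160.1 would call for lowering both flows.

Her instrument cannot select a precursor for fragmentation, so she must check placebo and medium blanks for interference. She should also compare results from both ions and demonstrate accuracy within ±20% and CV at most 20% at the lowest required level. This behavior is thinly documented across compounds and instruments, so performance in her samples decides.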